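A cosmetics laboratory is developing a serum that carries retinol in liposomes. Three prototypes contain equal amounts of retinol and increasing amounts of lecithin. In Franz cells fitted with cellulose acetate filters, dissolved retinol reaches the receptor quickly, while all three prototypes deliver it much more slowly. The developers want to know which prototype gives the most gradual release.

The filter itself may create this slow delivery, because liposomes can associate with it. Even filters that pass dissolved retinol equally fast can rank serums differently.

Run the solution and every prototype, especially the richest in lecithin, on several filter materials of matched pore size. Plot cumulative release per area against the square root of time. The linear slope gives the rate, and the squared horizontal intercept gives the lag. Extract each used filter in ethanol and assay the retinol. Reject materials combining slower release, longer lag and greater retention before ranking the prototypes.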